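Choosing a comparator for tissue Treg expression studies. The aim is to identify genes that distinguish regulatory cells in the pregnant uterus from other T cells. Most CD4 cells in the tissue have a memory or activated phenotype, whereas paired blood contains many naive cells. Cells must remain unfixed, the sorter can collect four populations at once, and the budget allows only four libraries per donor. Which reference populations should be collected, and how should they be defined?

I would collect uterine Tregs, uterine memory conventional CD4 cells, blood memory Tregs and blood memory conventional CD4 cells, using different gates for decidua and blood. Matching on memory status is essential, because otherwise ordinary differences between naive and memory cells will look uterine.

Gate all four as live, single, CD14 negative, CD3 positive, CD4 positive, CD45RO positive and CD45RA negative. In blood, define Tregs as CD25 high and CD127 low, and conventional cells as CD25 low or negative and CD127 positive. In decidua, some Tregs express CD127, so define Tregs as CD25 high and CD26 low. Take decidual conventional cells as CD25 low to intermediate, regardless of CD127 or PD-1. PD-1 high cells lacking FOXP3 are probably conventional effectors, and excluding them can make shared activation genes look Treg-specific.

Set gates within each tissue, leave a gap between them, and confirm FOXP3 and Helios on a spare fixed aliquot. CD26 may not outperform CD127 in every preparation or gestational stage, so first use that stain to compare both gates for purity and recovery.

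Compare Tregs with conventional cells at each site, then test the interaction between cell type and tissue, with donor in the model. This separates uterine Treg genes from the general Treg programme and the shared tissue response. Use similar inputs, around 500 to 1,000 cells sorted into lysis buffer, and prepare each donor's libraries together. Put the blood through the same digestion, since warm enzyme induces stress genes.

If activation is the main concern, replace blood conventional cells with a separate uterine CD25 intermediate, CD26 positive fraction, accepting that you lose the interaction test. Uterine memory CD8 cells are the better substitute if you need markers exclusive to Tregs among local T cells. Before calling any gene uterus-specific, check published Treg data from other tissues.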